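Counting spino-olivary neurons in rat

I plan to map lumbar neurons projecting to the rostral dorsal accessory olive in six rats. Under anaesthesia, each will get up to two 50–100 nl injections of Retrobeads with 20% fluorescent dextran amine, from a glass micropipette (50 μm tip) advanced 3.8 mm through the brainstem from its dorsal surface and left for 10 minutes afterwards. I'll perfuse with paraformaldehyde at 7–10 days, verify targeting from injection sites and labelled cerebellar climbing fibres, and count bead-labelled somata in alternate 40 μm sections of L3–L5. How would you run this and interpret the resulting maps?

I picture a bead leaving the pipette tip. It is a latex particle that sticks to nearby tissue and hardly diffuses. During the ten-minute wait, the pressure dissipates and it settles near the olive. Over the following hours a terminal takes it up, and over days it travels to the lumbar soma. Seven to ten days is ample for roughly 8–10 cm, and the bead remains in the cytoplasm through fixation.

Could it instead escape up the track? The overlying dorsal column nuclei and reticular formation receive lumbar input, so a deposit there could label the wrong neurons. But changing the map would take a substantial deposit among those terminals. With a fine tip, small volumes and the wait, I expect at most a thin trace, and intact passing axons take up beads poorly. Any sizeable leak would also be visible in the brainstem sections.

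The dextran has a different journey, spreading farther and entering olivary neurons to label their climbing fibres. Its halo could exaggerate the bead uptake zone, but that matters little when only bead-labelled somata are counted and the bead core is mapped separately.

I would run this as planned, injecting slowly, withdrawing gently and inspecting the whole track. I would set aside cases with obvious dorsal deposits or cores substantially outside the olive, and use any misses as controls. Rostral dorsal accessory olive injections should label climbing fibres mainly in the contralateral C1 and C3 zones. I would avoid prolonged alcohol or xylene exposure, which damages beads, and plot cells with granular cytoplasmic label by segment, side and lamina. I expect mostly contralateral cells, concentrated in the deep dorsal horn and intermediate grey. I would read these as true spino-olivary maps for the territory injected, with doubled counts, corrected for split cells, estimating the labelled population rather than the entire projection.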